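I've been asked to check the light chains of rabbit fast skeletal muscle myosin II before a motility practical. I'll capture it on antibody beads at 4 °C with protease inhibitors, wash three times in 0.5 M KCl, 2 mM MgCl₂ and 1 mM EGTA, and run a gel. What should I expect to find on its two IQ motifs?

Degradation fragments could pass for light chains, but the cold and the inhibitors should prevent that.

I will be judging occupancy from what outlasts three washes, which favours partners that dissociate slowly. Myosin-19 pulled down in EGTA shows only its regulatory chain, probably having shed the calmodulin that it needs for full speed.

That error requires a loosely held partner, though, and this is skeletal myosin II. Its composition is long established: an essential chain on the first motif and a regulatory chain on the second. Both stay bound through ordinary purification in cold buffer containing magnesium, leaving no site unaccounted for.

So I expect essential and regulatory chains in roughly equal molar amounts, counting the two essential isoforms together. I'll run the pulldown as written and take the gel at face value.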